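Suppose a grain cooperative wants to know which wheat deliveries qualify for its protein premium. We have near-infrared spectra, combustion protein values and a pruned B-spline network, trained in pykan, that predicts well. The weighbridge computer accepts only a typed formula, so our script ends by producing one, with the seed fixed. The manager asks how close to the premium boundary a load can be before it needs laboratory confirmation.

That margin depends on the error of the particular formula you install. You cannot borrow the network's error. Pykan substitutes an elementary function for every spline, and those choices seem sensitive to tiny numerical differences. Run the same seed again and you may get the same network score with a worthless formula.

So make the conversion earn your trust. Feed the entire calibration set through just beforehand, since pykan works from its latest cached activations. Afterwards, tune the constants together for about 200 steps with the sparsity penalty off. That helps, but failures remain possible.

Now for the essential part. Do this for about ten seeds, then repeat three or more about six times apiece, including the weakest and your favourite. Save everything. On validation wheat, ask how well each formula copies its network: sum their squared prediction differences, divide by the network predictions' sum of squares about their mean, and subtract from one. That is fidelity. Below roughly 0.5, discard the formula, although this tentative cutoff catches only disasters.

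Pick an accurate survivor and freeze it. Only then open the test set, and use that formula's errors to set the margin.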